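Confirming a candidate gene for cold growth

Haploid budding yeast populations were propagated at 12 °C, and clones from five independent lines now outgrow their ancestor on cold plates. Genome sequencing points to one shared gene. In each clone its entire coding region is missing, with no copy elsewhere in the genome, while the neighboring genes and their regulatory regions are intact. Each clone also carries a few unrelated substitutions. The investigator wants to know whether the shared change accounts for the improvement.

Delete the gene in the ancestor and test the result in the cold. A deletion can be a misleading stand-in when the evolved alleles are start losses, early stops or frameshifts, because these leave coding sequence that might still yield an active product. Here the whole coding region has gone. Complete loss is the observed change, and an ordinary knockout tests it directly.

1. Remove the coding region from the ancestor, leaving the neighboring genes undisturbed. If you use a selectable marker, include a control carrying that marker with the gene intact.
2. Confirm both junctions and the absence of the coding region by PCR. Keep two or three independent transformants so that a stray mutation acquired during transformation is not mistaken for the effect of the deletion.
3. Grow the ancestor, knockouts and evolved clones alike, and adjust them to equal density. Spot tenfold dilutions side by side on the medium used for selection. Incubate one plate at 12 °C and a duplicate at 30 °C, and repeat with fresh cultures.
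4. Compare growth. If the knockouts match the evolved clones at 12 °C, loss of the gene is sufficient for the improvement seen on plates. The warm plate shows whether the advantage is particular to cold.
5. For an independent check, backcross an evolved clone to the ancestral background. Two cold-tolerant spores per tetrad indicate one locus, and PCR should show that these are the spores lacking the gene. Score the heterozygous diploid to learn whether the trait is recessive.

If the knockout recovers only part of the advantage, sequence separate pools of about twenty fast-growing and twenty slow-growing spore clones. Contributing variants should be enriched in the fast pool, while unlinked passengers remain near half of the reads in both. Otherwise, the knockout and the cross complete the case.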